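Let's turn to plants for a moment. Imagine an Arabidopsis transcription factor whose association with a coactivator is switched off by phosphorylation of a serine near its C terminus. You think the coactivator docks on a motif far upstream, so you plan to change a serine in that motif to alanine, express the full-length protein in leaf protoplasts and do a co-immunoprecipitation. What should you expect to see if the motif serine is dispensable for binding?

You might see binding, but the band could vanish anyway. Human GEF-H1 overexpressed in HEK293T cells shows how: S399A loses IKKε binding at least partly by raising inhibitory S886 phosphorylation. In plants, that is a risk to check.

So precipitate wild type, the motif mutant, the inhibitory-site alanine mutant and the double side by side. Blot for bait, coactivator and inhibitory-site phosphorylation. Per unit of bait, compare the singles with wild type and the double with the inhibitory-site mutant. If binding comes back even partly, don't call your serine essential.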